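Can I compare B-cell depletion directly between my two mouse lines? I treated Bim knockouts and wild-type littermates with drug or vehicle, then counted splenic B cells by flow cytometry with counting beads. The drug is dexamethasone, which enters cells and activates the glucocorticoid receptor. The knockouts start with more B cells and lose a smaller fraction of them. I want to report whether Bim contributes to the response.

Yes, the ordinary comparison is appropriate. Depletion in immune knockouts becomes hard to interpret when the agent must first form complexes with the animal's circulating IgG. The knockout may then respond weakly because its antibodies differ in amount or subclass, and both lines need a common IgG supplement before the gene gets the credit.

Dexamethasone acts on an intracellular receptor and needs no antibody partner. Even if your lines have different IgG, they are receiving the same active drug, so supplementation would answer nothing useful.

For each treated mouse, calculate depletion as 1 − (B-cell count / mean vehicle count for that genotype). Using each line's own controls allows for the larger starting population in the knockouts. Use absolute counts, because the drug also removes other lymphocytes and so shifts percentages. Report the difference between genotypes with a confidence interval that includes uncertainty in the vehicle means.

If that interval supports weaker depletion in the knockouts, conclude that Bim contributes to dexamethasone-induced B-cell loss at this dose and time.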